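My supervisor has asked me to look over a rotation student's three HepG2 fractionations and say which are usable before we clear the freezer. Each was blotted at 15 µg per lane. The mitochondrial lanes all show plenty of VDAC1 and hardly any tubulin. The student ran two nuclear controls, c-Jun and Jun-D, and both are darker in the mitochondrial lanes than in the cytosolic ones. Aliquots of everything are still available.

A quick verdict of "all three contaminated" could send good mitochondria to the bin. Two controls agreeing feels persuasive, but both proteins also live in HepG2 mitochondria, so clean fractions can give exactly this pattern. I cannot call the samples clean yet either, and I have no known resident level to subtract.

What I am missing is histone H3. I will rerun the saved fractions at 15 µg each, keep the dye front from running off, and blot onto 0.2 µm membrane so that I do not lose such a small protein. Once I see heavy H3 bands in the nuclear lanes, I will take a long exposure and inspect the mitochondrial ones.

VDAC1 and tubulin already look right, so any batch with absent or barely detectable H3 stays, Jun bands and all. Any with unmistakable H3 gets remade with gentler homogenization or a repeated low-speed spin. I will explain the change of marker to the student, and mention that we still have not checked for other organelles.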